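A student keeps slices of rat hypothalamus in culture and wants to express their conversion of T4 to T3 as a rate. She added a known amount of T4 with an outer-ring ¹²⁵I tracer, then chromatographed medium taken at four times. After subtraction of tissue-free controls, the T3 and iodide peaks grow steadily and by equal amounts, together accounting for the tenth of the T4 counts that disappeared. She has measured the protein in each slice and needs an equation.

Start with what happens to the label. Outer-ring deiodination removes either of two equivalent iodines from T4. A tracer molecule carries one radioactive atom, so half the conversions yield labeled T3 and half yield labeled iodide.

The T3 found in medium equals the amount made, minus the amount retained, minus the amount degraded. In precursor-rich cerebral organoids, those losses may conceal all the product, and deiodinase-2 must be checked in a sonicate with protective unlabeled T3. Either loss would leave labeled T3 lagging behind iodide.

Here the two peaks match and account for the missing substrate. Both loss terms are therefore negligible, and the ordinary medium calculation applies.

Let f be the blank-corrected fraction of counts in T3 and S the total pmol T4 supplied. The fraction converted is 2f, so the amount of T3 made is 2fS. For m milligrams of protein and t hours, the rate is 2fS ÷ (m × t).

Consumption is below 20% and accumulation is steady, so she can use her existing samples, comparing slices at equal T4 concentrations.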